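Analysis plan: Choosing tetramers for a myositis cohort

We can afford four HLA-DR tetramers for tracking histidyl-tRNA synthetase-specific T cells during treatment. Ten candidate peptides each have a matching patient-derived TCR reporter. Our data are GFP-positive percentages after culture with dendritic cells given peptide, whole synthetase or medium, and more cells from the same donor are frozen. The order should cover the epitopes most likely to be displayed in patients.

Candidates will not be ranked by fold induction. Dendritic cells express this synthetase, so an epitope they display constantly could rank last and go unmonitored throughout the cohort.

Before ordering, we will repeat the assay with anti-DR and isotype (10 µg/mL each) in both medium-only and protein wells, adding the donor's monocytes as a second presenter. Each reporter and presenter will receive two scores:

- The loading score is percent GFP with protein minus that with medium.
- The resting score is percent GFP in medium with isotype minus that in medium with anti-DR.

Replicate variability and an irrelevant TCR will define positivity. Epitopes with a blockable loading score will be eligible. Those with a high resting score will stay in contention, with loading assessed on monocytes. Because this pattern is little documented and could reflect another peptide, it will earn priority only after synthetase knockdown and testing of donors sharing just the restricting allele.

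We will exclude peptide-only responders only where baselines are low and the same protein preparation stimulates another reporter.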